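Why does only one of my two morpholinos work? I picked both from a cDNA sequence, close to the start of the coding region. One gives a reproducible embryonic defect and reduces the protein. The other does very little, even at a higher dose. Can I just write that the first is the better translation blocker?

Not yet, because it may be blocking splicing, which would reduce the protein too.

Find both targets in the genome. An oligo that bridges two exons has its site split in pre-mRNA, yet a run of around 12 matching bases can be enough to keep the intron in. That rests on very little evidence, so test your own case. An oligo contained in an internal exon can make the cell skip that exon, whether or not it covers the start codon.

The deciding experiment is RT-PCR at the dose that gives your defect. Prime in the exons on either side of the junction or targeted exon, and add an intronic primer for a long intron. Retention gives the normal length plus the intron, while skipping gives the normal length minus the exon.

Trust an upper band only if it resists DNase, requires reverse transcriptase and exceeds that in control-injected siblings, then sequence it. Quantify the normal product against a reference transcript too, since abnormal RNA may be degraded. Lastly, check paralogue splicing and confirm the defect with another, non-overlapping oligo.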